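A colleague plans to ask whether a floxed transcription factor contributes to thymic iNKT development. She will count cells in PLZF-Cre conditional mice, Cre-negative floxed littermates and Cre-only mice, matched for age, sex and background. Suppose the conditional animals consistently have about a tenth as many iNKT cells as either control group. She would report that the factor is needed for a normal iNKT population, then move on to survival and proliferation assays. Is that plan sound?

Yes, it is. The trouble with this driver arises when someone takes a normal thymus as evidence that a gene is unnecessary. PLZF-Cre removes Il2rb late and from only part of the iNKT population, and deleted cells retain some CD122. Those mice have normal iNKT numbers, stages and subsets, whereas germline knockouts are badly depleted. A negative result therefore needs protein measurements across the stages before it can be interpreted.

Her conclusion would rest on a large deficit. Incomplete deletion can conceal a gene's contribution, but it cannot create a requirement that does not exist. If some of her cells escaped deletion or held on to the factor, the gene would still matter, and her counts might simply understate how much.

Her controls also cover the relevant alternatives. The Cre-only group accounts for effects of the driver, and the floxed littermates account for the unrecombined allele.

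Given that result, she should report that normal iNKT numbers depend on the factor and begin the survival and proliferation assays as planned.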